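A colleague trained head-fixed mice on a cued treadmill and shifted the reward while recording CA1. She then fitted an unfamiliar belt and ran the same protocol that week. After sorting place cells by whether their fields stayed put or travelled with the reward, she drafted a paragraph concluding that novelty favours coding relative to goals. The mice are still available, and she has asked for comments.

Review: The conclusion needs one more measurement. The unfamiliar belt was also the second place these animals performed the task. A mostly goal-referenced map can form in that circumstance and survive after the novelty has worn off, so both explanations predict her observation.

She should look up how many laps each mouse had on the original belt and provide that many on the replacement, with the reward fixed. She should then record about 100 laps, shift the reward half a belt, and record another 100, keeping her classification rules unchanged.

Her paragraph gains support if the fractions drift back toward those measured before the swap. If the bias remains, she should describe an effect of history, without calling it permanent. Putting the old belt back is no substitute, because its baseline may have changed. Animals retested without any swap would show what elapsed time and extra reward shifts contribute.

Neither outcome is assured, which is why she must check. The lasting bias has only narrow support from tactile belts. Laboratories get conflicting results without a known cause, and virtual environments may show a mild goal increase alongside continued spatial coding.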